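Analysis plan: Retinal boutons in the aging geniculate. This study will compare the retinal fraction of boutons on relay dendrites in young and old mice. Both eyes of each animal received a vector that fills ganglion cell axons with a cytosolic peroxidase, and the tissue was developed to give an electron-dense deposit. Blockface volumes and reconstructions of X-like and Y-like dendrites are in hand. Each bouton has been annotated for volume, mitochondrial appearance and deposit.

The primary outcome will be D/N, where D is the number of boutons containing deposit and N is the number synapsing on the sampled dendrite. Neither count will exclude boutons for being small or lacking mitochondria. Annotations will be verified blind to age, and labeling coverage will be documented for every animal. Fractions will be summarized by branch order within each dendrite type, with the mouse as the unit of comparison.

We considered whether to screen for F2 boutons, the terminals formed by interneuron dendrites. They can be mistaken for retinal boutons when large size and pale mitochondria are the only evidence of origin. Here the deposit identifies retinal axons directly, so that confusion cannot affect D. No surface survey for incoming synapses or tracing to interneurons is scheduled.

Experience with this resemblance differs from lab to lab. Any later extension to uninjected animals would therefore begin with blind mitochondrial scoring of verified interneuron terminals under our staining conditions.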